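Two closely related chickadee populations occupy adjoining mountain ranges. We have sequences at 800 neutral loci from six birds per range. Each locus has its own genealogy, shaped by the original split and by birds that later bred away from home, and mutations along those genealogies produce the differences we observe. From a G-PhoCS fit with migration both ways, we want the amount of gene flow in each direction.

Ordinarily one reads direction from a single posterior, but another seed may reverse it. Since M = m/μ and θ = 4Nμ, Nm = M × θ(recipient)/4. Lineages migrate at rate m and pairs coalesce at rate 1/(2N). Above roughly Nm = 1, lineages therefore tend to switch ranges before coalescing, which probably obscures direction. So convert at least three independent chains separately. If either rate exceeds about 1, report high gene flow of unresolved size and direction, unless chains agree and matched simulations recover one-way and symmetric migration correctly.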